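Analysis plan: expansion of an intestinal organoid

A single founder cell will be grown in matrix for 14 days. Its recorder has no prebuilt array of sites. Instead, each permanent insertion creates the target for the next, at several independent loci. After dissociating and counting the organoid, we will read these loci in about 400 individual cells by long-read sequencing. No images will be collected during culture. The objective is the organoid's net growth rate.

Topology and division times will be inferred jointly. This recorder is ordered and irreversible, so it shares the hazard of conventional tapes: re-dating a fixed UPGMA tree can inflate growth twofold or more, probably because misgrouped cells force early, barely edited ancestors.

We will use a sequential editing model such as SciPhy, after confirming that it accommodates our insertion chains, with locus-specific rates, unequal insertion probabilities and a 14-day origin. Should computation prove prohibitive, we will multiply the branches of an order-aware UPGMA tree by 14/root height and fit a birth-death-sampling model with those times unchanged. That fallback omits tree uncertainty, may date divisions early, and relies on steady, unsaturated editing.

The sampling fraction will be estimated, because imposing the counted value can distort growth. A sensitivity run will impose it. We will report r, birth minus death, with its interval, comparing exp(14r) with the count and ln(2)/r with established doubling times.

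Support for this ranking of methods is slim and may not transfer to organoids, so sister organoids will be counted at intermediate times.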